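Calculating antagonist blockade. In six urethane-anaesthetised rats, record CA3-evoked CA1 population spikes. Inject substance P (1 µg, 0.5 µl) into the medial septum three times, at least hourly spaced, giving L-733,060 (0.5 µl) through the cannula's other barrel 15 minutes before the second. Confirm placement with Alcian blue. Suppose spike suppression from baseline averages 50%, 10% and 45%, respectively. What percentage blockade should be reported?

We want the fraction of the substance P response that the antagonist removes. Substance P alone suppresses the spike by 50%, and after L-733,060 it suppresses it by 10%, so we have lost 40 of the original 50 percentage points. Before crediting that to the drug, we should ask what the second injection would have done anyway.

NK1 receptors desensitise and internalise, so repeated dosing could shrink the response by itself. To explain these numbers, though, desensitisation would have to remove four fifths of the second response and then almost none of the third, after a similar interval. An hour or more allows considerable receptor recycling, and the return to 45% argues strongly against tachyphylaxis, cumulative injection damage or a deteriorating preparation. The remaining five points could be slight rundown, residual antagonist or noise. If we treat them as linear drift, the expected second response is 47.5%, and blockade becomes 79%, which is practically the same answer.

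We might also wonder about the extra 0.5 µl, since no vehicle injection is described. Simple dilution or pressure would have to remove most of the response 15 minutes later, which is unlikely when the site responds well after repeated injections of that volume. A vehicle trial would test this directly. The separate barrel avoids mixing the drugs in the line, and the dye confirms where they went.

So we report about 80% blockade, calculated as 100 × (50 − 10)/50, with the response recovering to 90% of its initial size on the third injection. For the final figure, we calculate this within each rat, using the baseline before each substance P injection, and give the mean and spread for the six, which may differ slightly from the ratio of group averages.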